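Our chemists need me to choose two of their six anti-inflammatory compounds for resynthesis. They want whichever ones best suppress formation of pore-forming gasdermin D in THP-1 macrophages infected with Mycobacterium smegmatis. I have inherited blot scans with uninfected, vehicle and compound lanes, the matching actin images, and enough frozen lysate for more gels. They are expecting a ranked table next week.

Most people would integrate everything around 30 kDa and sort by percent reduction. But that region can hold two fragments in mycobacteria-infected THP-1 cells, and only the upper appears to match the pore former. If they started out equal, a compound that abolished the relevant one would score just 50%, tying with a compound that removed only the other. Reprobing wouldn't break the tie, because two different antibodies can each detect both.

I need new gels with a landmark. I'll make it from differentiated THP-1 cells, using four hours of 100 ng/mL LPS followed by 30 minutes of 20 µM nigericin. It goes on each 12% Bis-Tris gel, at 20 µg per lane like the samples, run until bands 1–2 kDa apart separate. Support for the upper-band assignment is slim, so I'll trust alignment, and spike landmark into a sample if I'm unsure.

Taking R as the aligned band divided by actin, I'll rank by percent suppression, 100 × (1 − R with compound / R with vehicle). The other band gets its own column, headed "unassigned." Whether the winners also keep cells alive needs an LDH assay.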